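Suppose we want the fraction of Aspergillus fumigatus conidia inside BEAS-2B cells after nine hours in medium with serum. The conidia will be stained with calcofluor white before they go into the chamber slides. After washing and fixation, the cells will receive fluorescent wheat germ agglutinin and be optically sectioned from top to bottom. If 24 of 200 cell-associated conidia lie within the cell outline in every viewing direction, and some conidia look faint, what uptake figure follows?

Start with how each observation arises. Calcofluor is applied before contact with the cells, so it supplies the coordinates of conidia both inside and outside. Wheat germ agglutinin supplies the cell boundary. The complete z-stack relates the two in three dimensions, resolving surface conidia that could look internal in one plane.

Faintness causes trouble in a different design, in which calcofluor is added after coculture and failure to stain is the evidence for entry. On BEAS-2B cells in serum, most conidia then fall below cell-free flow gates despite being external. In the present design, brightness never assigns the category. A faint conidium on the membrane is outside, and a faint one within it is inside.

The numerator is therefore the number enclosed. The denominator is the number associated with cells, because washing removes much of the inoculum. With the supposed counts:

Uptake = 100 × 24 ÷ 200 = 12%.

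Keep the count as it stands, and state that 12% of the prelabeled, cell-associated conidia are internal at nine hours.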